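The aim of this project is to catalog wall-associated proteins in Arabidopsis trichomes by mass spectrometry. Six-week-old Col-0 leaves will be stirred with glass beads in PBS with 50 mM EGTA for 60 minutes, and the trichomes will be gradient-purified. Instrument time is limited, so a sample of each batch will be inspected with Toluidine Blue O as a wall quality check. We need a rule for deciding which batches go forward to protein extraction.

Batches will be judged after about an hour of staining. A five-minute reading could discard usable material, because most stirred trichomes are still pale when most vortexed ones are already pinkish purple. Both show that color at an hour, on visual assessment only. A separate aliquot will receive Ruthenium Red, and neither stain will be taken as proof of undamaged walls or complete pectin retention. Persistent paleness will prompt a dye check and review of that aliquot before rejection. Batches that color with both stains will proceed to extraction.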